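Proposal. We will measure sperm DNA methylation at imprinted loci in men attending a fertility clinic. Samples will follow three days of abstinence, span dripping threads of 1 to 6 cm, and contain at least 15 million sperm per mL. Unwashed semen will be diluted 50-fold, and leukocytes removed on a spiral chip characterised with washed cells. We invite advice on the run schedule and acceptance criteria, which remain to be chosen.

Review. The cleanup was characterised without the native fluid, whose consistency will vary widely among subjects. Components of such a fluid can persist through dilution and divert a contaminant without touching the product, so purity varies while yield looks steady.

For threads above 2 cm, and especially above 4 cm, leukocyte-sized particles are liable to shift into the sperm outlet. Gel accumulating on the inner wall is probably responsible. Leukocyte DNA would then pull imprinted loci toward 50% methylation, suggesting an imprinting defect in men with viscous semen.

The schedule should allow for one or two passes that do little except condition these samples, with purification coming later. Please record each thread length and begin with four passes at the existing flow rate, returning the outer output and discarding the inner. If each pass halves the volume, a 50 mL input will finish near 3 mL, so the dead volume must be smaller. On pilot aliquots, follow fluorescent 10-µm beads after every pass and confirm that they refocus inward. Specify further dilution or prewashing where they don't. Because the supporting evidence rests on beads and few donors, accept each preparation on a count of residual leukocytes, and never on sperm recovery alone.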